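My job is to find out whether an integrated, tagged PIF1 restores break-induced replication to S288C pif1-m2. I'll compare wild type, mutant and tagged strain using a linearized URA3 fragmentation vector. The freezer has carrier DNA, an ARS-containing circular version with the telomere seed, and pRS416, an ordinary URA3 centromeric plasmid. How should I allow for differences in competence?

Whichever plasmid I pick becomes a yardstick across samples that differ biologically. If the yardstick shrinks in one of them, that sample measures too large. Viral entry screens have this trouble when a cell line resists the supposedly universal control envelope, probably through a block specific to its route, and the other envelopes get inflated scores.

The matching circle is tempting, but it carries telomeric DNA, on which Pif1 acts. Too few circle colonies would flatter the mutant. A working tagged protein might then raise both counts, leaving the ratio flat, and I'd wrongly call it inactive.

In fact, a seed-bearing circle can give no pif1-m2 transformants, although it has nothing to repair. The seed is the probable cause, though unproven. I'll use pRS416, giving portions of each preparation 100 ng of it or of linear vector, and correcting for the fraction plated. All three strains get this control in three independent experiments, since wild-type values based on the other circle would be on a different scale.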